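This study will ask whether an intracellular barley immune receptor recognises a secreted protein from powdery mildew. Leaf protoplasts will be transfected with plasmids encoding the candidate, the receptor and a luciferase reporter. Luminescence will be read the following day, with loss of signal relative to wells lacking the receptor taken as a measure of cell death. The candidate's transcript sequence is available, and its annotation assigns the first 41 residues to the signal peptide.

A verdict of "unrecognised" based on the 41-residue deletion alone could be false, because such a distant cut may remove residues that recognition requires. Full-length protein can also miss a real interaction. We will therefore clone the complete coding sequence and compare deletions of 0, 20, 25, 30, 35 and 41 residues in one backbone. Each will be analysed separately against its receptor-free control, alongside a known recognised pair. A reproducible, receptor-dependent drop with any construct will support recognition. Because the spacing derives from sparse leaf-assay evidence, we will report every construct's response.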